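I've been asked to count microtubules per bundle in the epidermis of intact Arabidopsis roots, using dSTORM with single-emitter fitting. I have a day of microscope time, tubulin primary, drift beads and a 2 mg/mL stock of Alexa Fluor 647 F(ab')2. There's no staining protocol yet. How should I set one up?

I'll be picking out individual signals from a packed structure inside tissue. More label samples a structure better, but only until signals coincide or sink into the light from other depths.

Bundles are where blinks will coincide most, and the wall forces illumination deep enough to excite dye beyond the focal plane. Borrowing the animal-cell 1-10 µg/mL of secondary could fuse neighbours, so I'd undercount, or get nothing countable. That doesn't happen in every lab, so I need to test it.

I'll fix the primary at 1 µg/mL and start the secondary far below the usual range, at 1:50,000, or 0.04 µg/mL. Sister roots get 0.02, 0.1 and 0.4 µg/mL. I'll estimate precision for each, including the background term. Haze means diluting further, while broken filaments may mean I've gone too far. I'll count at the most precise concentration that keeps them unbroken.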